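A centrifuged cell extract looks clear but still holds DNA and RNA. In assays that detect binding through a fluorescent probe's slower rotation, these molecules raise the signal, probably by thickening the solution. An extract rich in them seems rich in target.

Likewise, macrophages can release normal amounts of cytokine in response to a bacterial mutant that otherwise seems a weak stimulus. They engulf more of it, which probably makes up the shortfall. In both cases, an overlooked quantity props up the reading.

**Exercise**

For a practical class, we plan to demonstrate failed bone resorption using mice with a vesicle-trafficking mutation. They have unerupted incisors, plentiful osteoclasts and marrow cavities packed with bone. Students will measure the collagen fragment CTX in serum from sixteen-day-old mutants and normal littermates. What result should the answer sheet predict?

**Solution**

The groups differ in how many cells feed the measurement, and abundance can offset inefficiency. Extra osteoclasts on extra bone probably lift CTX much as nucleic acids or ingested bacteria lift their assays. The sheet cannot promise a fall. CTX may even double, persuading students that nearly inactive cells are overactive.

Nor should they trust division by the osteoclast marker TRAcP 5b, whose export may suffer from the same mutation. Whichever line is used, demonstrate resorption directly. Lacking marrow, culture splenocytes from both genotypes on mineral for seven days with 25 ng/ml M-CSF and 50 ng/ml RANKL. Strip with 10% bleach, then divide cleared area by osteoclast counts from parallel wells.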